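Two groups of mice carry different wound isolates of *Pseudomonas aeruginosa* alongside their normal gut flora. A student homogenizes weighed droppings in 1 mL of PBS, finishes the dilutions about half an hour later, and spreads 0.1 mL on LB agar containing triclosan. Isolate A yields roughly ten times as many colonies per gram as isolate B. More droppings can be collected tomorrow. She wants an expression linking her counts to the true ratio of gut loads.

Let a dropping of mass m hold N viable CFU per gram. Homogenizing it in volume H, diluting by D and spreading volume v delivers Nmv/(HD) to the plate. If a fraction r grows, the count is C = rNmv/(HD).

The usual estimate, CDH/(vm), therefore equals rN, and the observed ratio is (N_A/N_B) × (r_A/r_B).

Shared triclosan resistance does not make the second factor cancel. After about 30 minutes in PBS, living cells can fail on LB-triclosan, although neither treatment alone measurably lowers counts. Depending on strain, fecal r can be near one or below a tenth, enough to explain her entire gap. It apparently shifts with plating density too, so dividing by a fixed r is unreliable.

She must instead make r approach one. Tomorrow she should plate the PBS homogenates on Vogel–Bonner minimal agar without triclosan. Alternatively, she can homogenize and dilute entirely in cool LB, working quickly, though this needs validating for feces. Then N = CDH/(vm).

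Since the evidence is limited, she should measure r as selective count ÷ plain LB count in three independent cultures per isolate, including the real PBS wait. She should also confirm that uninoculated droppings give no interfering growth.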